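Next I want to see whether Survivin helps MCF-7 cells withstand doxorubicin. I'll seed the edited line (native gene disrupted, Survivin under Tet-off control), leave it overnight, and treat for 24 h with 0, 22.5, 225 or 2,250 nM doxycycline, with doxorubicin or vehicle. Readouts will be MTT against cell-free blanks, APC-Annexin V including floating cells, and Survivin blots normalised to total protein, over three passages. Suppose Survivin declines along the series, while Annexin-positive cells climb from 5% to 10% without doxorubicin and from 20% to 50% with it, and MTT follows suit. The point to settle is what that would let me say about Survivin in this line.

The first question is whether two independent insults could explain the result. Survivin depletion alone lowers the Annexin-negative fraction from 95% to 90%. Applying that proportional loss to the 80% remaining with doxorubicin predicts about 24% positive cells, far below the observed 50%.

Doxycycline itself could contribute by inhibiting mitochondrial translation. However, the top dose is about 1 µg/mL, a routine concentration for Tet regulation, and exposure lasts only 24 hours. A modest metabolic effect on MTT is plausible, but more than doubling doxorubicin-associated death is unlikely, especially if sensitisation tracks Survivin at the lower doses. Parental cells given the same series would check this directly.

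Doxorubicin fluorescence is also unlikely to explain the rise, since it contributes little to the red-excited APC channel and its dose is constant across the series. Collecting floaters retains the dying population, and MTT agrees by a separate method.

The result would support the conclusion that Survivin helps this edited MCF-7 line withstand doxorubicin: graded depletion causes little death alone but markedly increases drug-induced death, with the excess over vehicle rising from 15 to 40 percentage points. That claim applies to the tested dose at 24 hours. It would not establish whether protection comes from direct restraint of apoptosis or from Survivin's cell-cycle functions, or whether it extends to long-term clonogenic survival.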